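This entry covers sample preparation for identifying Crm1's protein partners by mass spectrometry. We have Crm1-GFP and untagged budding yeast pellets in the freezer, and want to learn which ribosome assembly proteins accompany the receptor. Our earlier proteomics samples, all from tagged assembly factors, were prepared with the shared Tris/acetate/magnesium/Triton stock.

1. Make 15 mM Na2HPO4, 10 mM NaH2PO4 (pH 7.2), 150 mM NaCl, 2 mM EDTA, 50 mM NaF and 0.1 mM sodium vanadate, with protease inhibitors. The shared stock can lose all Crm1-bound pre-ribosomes, although assembly factors tolerate it.
2. Lyse in this with 0.5% NP-40, then dilute to 0.2% for binding. Omit nothing, since the decisive ingredient is unknown. Extra Ran is unnecessary.
3. Compare both buffers on a split pilot extract, because evidence is sparse. Look for 35S, 27S and 20S, since missing proteins mean little without known cargoes.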